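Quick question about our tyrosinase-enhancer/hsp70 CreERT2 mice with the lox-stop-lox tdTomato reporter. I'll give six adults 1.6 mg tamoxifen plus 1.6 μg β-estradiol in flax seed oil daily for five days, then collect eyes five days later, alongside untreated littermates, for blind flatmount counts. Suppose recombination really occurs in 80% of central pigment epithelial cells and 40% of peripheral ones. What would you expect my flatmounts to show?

My first expectation is a red mosaic that thins from the centre outwards. Around the optic nerve head, about four in five of the polygonal RPE cells should be tdTomato-positive, forming a nearly continuous sheet with dark gaps. Towards the edge, about two in five should be red, singly or in patches. Five days after the last dose is normally enough for this bright reporter to accumulate.

Could activating Cre damage the epithelium enough to change that picture? Cre can be toxic to RPE, particularly with strong, sustained expression. To shift your counts much, though, it would have to kill a substantial share of the recombined cells within ten days of the first dose. Even losing a tenth of them would only take 80% to about 78%, and 40% to about 38%. That degree of loss would leave the gradient obvious, and nothing you describe suggests more from a brief induction. Slow damage over months would not affect these eyes, and you aren't attributing a phenotype to a deleted gene here.

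So I'd stay with the straightforward prediction of roughly 80% red centrally and 40% peripherally, with some scatter among the six mice, in an essentially normal cobblestone monolayer. Untreated littermates should be dark apart from any occasional cells from leaky recombination. Score the two regions separately for each mouse, since a whole-eye average would hide the twofold difference.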